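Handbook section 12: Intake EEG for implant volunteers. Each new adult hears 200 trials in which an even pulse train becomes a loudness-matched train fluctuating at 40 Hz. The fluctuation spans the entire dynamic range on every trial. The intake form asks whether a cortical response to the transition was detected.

1. Check the depth. Change responses often vanish at partial depths that are still encoded, so threshold searches need the steady-state response. Intake uses only full depth and asks about the transition, so the usual change response is appropriate.
2. Remove pulse artifacts and noisy trials, because both distort averages.
3. Average around the transition and compare the N1–P2 deflection with baseline noise, because the response is time-locked to that moment.
4. Enter "detected" or "not detected", because a flat trace cannot prove that the volunteer heard no change.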